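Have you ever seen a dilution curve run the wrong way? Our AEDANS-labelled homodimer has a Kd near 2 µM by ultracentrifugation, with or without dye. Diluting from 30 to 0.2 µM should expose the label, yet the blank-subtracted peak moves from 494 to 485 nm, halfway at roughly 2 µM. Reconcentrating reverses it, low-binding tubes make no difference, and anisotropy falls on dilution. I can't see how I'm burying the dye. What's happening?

Your monomer is probably burying the dye for you. Dissociation uncovers the dimer interface, which is often hydrophobic, and AEDANS can settle against it, ending up less exposed than in the dimer.

The reversible shift and matching midpoint both point to dissociation. Falling anisotropy fits too, because the monomer tumbles faster and sheltered AEDANS usually has a longer lifetime. Alternatively, the monomer may loosen or partly unfold, creating a hydrophobic pocket.

I'd check it in this order:

1. Add 30 µM unlabelled protein to 0.2 µM labelled protein and allow the subunits to exchange. A return towards 494 nm at constant dye concentration confirms that you are reporting dimerisation.
2. Compare far-UV circular dichroism at high and low concentration, adjusting the path length. Similar spectra per residue favour a folded monomer, while lost structure suggests unfolding.
3. If you want direct evidence of burial, titrate acrylamide from 0 to 0.3 M at both concentrations. Divide each Stern-Volmer slope by its lifetime, and expect a lower value for the monomer.

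You can then use the curve as a binding assay. Fit concentration-normalised intensity at a fixed wavelength, since peak position is biased towards the brighter species. Let both endpoints float, because a 2 µM Kd means your range spans only about 17% to 85% monomer, counting concentration in subunits.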